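Form factor is meant to tell microscopists whether mitochondria have fused into tubules, by scoring how far each departs from a circle. When they start out round, however, fragmentation can raise the score too, probably through budding. In general, a description of shape pools all the processes that yield that shape, and separating them takes a known baseline and another kind of observation.

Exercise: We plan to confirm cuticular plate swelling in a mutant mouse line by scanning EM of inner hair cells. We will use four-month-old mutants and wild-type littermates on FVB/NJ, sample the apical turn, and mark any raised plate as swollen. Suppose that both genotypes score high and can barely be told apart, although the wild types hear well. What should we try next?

Solution: "Raised", like "less circular", can describe two different events. One is pathological swelling. The other, so far unexplained and known from one colony, is that ordinary FVB/NJ plates can enlarge and put out a small knob by this age without spoiling hearing. Pooling them inflates damage in the controls and could make us dismiss a real phenotype.

Size helps with mitochondria, but here both kinds of plate are large, so we must look inside. Rebuild the surface criteria from the four-month littermates, scoring area and knobs separately. Then cut radial sections from both genotypes at the same position for transmission EM. Control plates should be dense and homogeneous throughout, whereas diseased ones may be interrupted or shifted to the cell border beneath a protruding apex.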